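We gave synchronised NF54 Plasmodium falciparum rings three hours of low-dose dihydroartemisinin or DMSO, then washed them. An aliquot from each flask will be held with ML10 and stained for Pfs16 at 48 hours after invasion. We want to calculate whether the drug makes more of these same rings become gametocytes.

Stained cells comprise developing gametocytes plus any parasites expressing Pfs16 without developing sexually. Dihydroartemisinin may enlarge the second group alone, which DMSO controls cannot reveal. The numerator must therefore record development.

Call treatment day 0 and add N-acetylglucosamine after washout to stop multiplication. Measure each flask's parasitaemia on day 1, before rupture. On day 4, count only D-shaped or elongated gametocytes on Giemsa smears. Both counts are per red cell, so:

Conversion (%) = 100 × day-4 gametocytaemia / day-1 parasitaemia.

Evidence for this discrepancy is limited, so compare both readouts. A rise confined to Pfs16 remains unconfirmed.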